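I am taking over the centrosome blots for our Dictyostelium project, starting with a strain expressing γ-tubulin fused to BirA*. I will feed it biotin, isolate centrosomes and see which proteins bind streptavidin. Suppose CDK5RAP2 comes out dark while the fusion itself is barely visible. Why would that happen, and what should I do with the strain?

That is how this fusion behaves in isolated centrosomes. It labels CDK5RAP2 strongly and stays faint itself. γ-Tubulin is also faint when CDK5RAP2 carries the enzyme, so I cannot read darkness as closeness.

The reason is unsettled. γ-Tubulin might take up biotin poorly, there might be little of it in the preparation, or labeled molecules might move into the soluble fraction I throw away while the scaffold stays and collects label. All three would give me the same picture.

Fortunately, they also call for the same action. I will check that the fusion sits at the centrosome, run a ligase-only strain alongside, and locate both proteins with antibodies. What counts is a CDK5RAP2 band above background and separate from the fusion's band.

If some other expected partner looks weak, I will put BirA* on that protein and test the opposite direction, turning to another method if the pair stays doubtful. As for this strain, correct localization and labeled neighbors are enough, and with those I will keep it.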